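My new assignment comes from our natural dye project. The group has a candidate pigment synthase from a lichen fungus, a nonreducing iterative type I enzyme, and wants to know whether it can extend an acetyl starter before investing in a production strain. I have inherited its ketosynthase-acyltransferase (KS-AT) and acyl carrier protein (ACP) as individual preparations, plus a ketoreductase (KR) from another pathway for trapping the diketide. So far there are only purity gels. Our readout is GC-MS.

I should put two carriers into the very first assay: the fungal ACP and *E. coli* holo-ACP. A carrier cut from its synthase can be charged perfectly well and still yield nothing with an active KS. With only that carrier, I might spend weeks adjusting boundaries and conditions, then discard a good enzyme. A type II carrier, which normally works untethered, may reveal the activity. That rescue is known from one bird synthase, and many excised carriers work, so here it is inexpensive insurance.

First I need mass spectra to measure the holo fractions and equalize them. Then I need evidence that the KS takes up acetyl and that each carrier acquires malonyl, with and without AT. If either step falters, Sfp can preload apo-carrier from acetyl-CoA or malonyl-CoA.

For each carrier, I'll assemble 50 µL containing 100 µM ACP, 5 µM each of KS-AT and KR, 50 µM acetyl-CoA, 50 µM malonyl-CoA and 4 mM NADPH in 50 mM phosphate (pH 7.5), 1 mM DTT and 10% glycerol. Companion tubes will lack KS-AT, contain cerulenin, or use the KS cysteine-to-alanine mutant.

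Everything sits for three hours at room temperature, followed by 20 minutes in 0.35 M KOH at 65 °C. After acidification, ethyl acetate extraction, drying and silylation, I'll look for 3-hydroxybutyrate against an authentic standard. A nonreducing enzyme may extend the diketide before the KR catches it, so I must search for longer products too.

KS-dependent product with either carrier answers the group's question, though it won't identify the natural pigment. Success with the bacterial carrier alone would implicate the fungal ACP construct. If neither delivers, I'll withhold judgment, confirm that the borrowed KR reduces both acetoacetyl-ACPs, and consider leaving the ACP attached. The KS fragment would be suspect too, so I would try the whole protein.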